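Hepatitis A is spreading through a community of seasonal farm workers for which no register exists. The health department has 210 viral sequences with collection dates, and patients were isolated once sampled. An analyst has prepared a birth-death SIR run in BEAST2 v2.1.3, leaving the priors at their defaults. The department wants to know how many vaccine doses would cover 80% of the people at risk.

Single-dose coverage requires 0.8N doses for population N. Each early case transmits at rate βN, where β is the per-pair rate, so growth identifies only the product. This BEAST2 configuration can split it badly, putting N roughly fivefold high and β tenfold low.

Susceptible depletion also shapes the tree. Therefore, use approximate Bayesian computation: propose parameters, simulate trees, and favour proposals whose tree-shape kernel scores best match your dated tree. Order from that N, retaining BEAST2's better removal and sampling rates. Experience elsewhere is mixed, so first test both methods on simulated outbreaks.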